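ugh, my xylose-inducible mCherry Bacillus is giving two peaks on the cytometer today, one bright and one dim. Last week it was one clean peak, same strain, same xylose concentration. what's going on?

My best bet is that only some cells induced fully because the culture was in a different state today. Xylose induction can split a population at subsaturating doses, so a small change in the starter or medium can turn one peak into two.

These are the causes I'd consider, likeliest first:

1. The starter was older or you induced later. Late Bacillus cultures mix growing, stalled and sporulating cells that express very differently. Start from a fresh colony, allow four or five exponential doublings, and induce at OD 0.2 to 0.3.
2. Induction was effectively weaker. Glucose inhibits xylose induction, and strains that metabolize xylose can deplete it. Check for a changed medium batch and try fresh xylose at 0.5 to 1%.
3. You are seeing singles and chains. A chain counts as one bright event, while spores and debris are dim. Gate on scatter and pulse width, and confirm last week's gain and threshold settings.
4. The culture is genetically mixed. Plasmid loss, a reporter mutation or contamination can all add a dark population. Restreak the frozen stock on selection.

Start with today's file, overlaid on last week's and an uninduced control if you have one. If the bright peak is the new one and has higher scatter or pulse width, it is probably chains. If the dim peak is new and its scatter is similar, those cells are underinduced or have lost expression. Five minutes with phase contrast and fluorescence microscopy will show chains, spores or normal rods that are dark.

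Streak today's culture before you discard it. Then test six or so colonies alongside a fresh streak from the freezer, using no xylose, your usual dose and 1%, and read them after two to three hours so mCherry can mature. Single bright peaks at your usual dose point to culture history, rescue only at 1% points to weak induction, and colonies that stay dark point to a genetic change or contaminant.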